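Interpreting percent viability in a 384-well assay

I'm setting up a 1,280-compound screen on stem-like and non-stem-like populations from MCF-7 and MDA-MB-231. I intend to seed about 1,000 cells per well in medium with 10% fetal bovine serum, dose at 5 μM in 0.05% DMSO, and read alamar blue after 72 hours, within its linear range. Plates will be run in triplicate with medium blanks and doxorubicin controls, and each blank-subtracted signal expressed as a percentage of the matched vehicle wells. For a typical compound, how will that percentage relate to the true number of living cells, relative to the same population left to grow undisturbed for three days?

Your denominator is a DMSO-treated well, whereas the comparison you want is with undisturbed cells. The two would differ if the solvent killed cells or slowed their growth over three days.

At 0.05%, that is very unlikely to matter. Growth effects in lines such as MCF-7 and MDA-MB-231 generally become a concern at roughly 0.5–1% and above, ten to twenty times your concentration, and there is little reason to expect the stem-like fractions to close that gap. Compound and vehicle wells also receive the same DMSO, so any slight effect is shared and is not credited to the compound. Your vehicle wells are a good stand-in for undisturbed cultures.

With the blank subtracted and the assay in its linear range, the signal is approximately proportional to the number of living, metabolically active cells. For a typical compound, the percentage will therefore closely track the true live-cell number relative to undisturbed growth, within ordinary well-to-well scatter. An inactive compound will read near 100%, and one reading 40% will have left about four-tenths as many living cells as the untreated population has at 72 hours. That shortfall can come from slower division, death or both, since the reference cells have been multiplying throughout.

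Because each population is scaled to its own vehicle wells, this reading applies to the stem-like and non-stem-like cells of both lines, and you can use the percentages as planned.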